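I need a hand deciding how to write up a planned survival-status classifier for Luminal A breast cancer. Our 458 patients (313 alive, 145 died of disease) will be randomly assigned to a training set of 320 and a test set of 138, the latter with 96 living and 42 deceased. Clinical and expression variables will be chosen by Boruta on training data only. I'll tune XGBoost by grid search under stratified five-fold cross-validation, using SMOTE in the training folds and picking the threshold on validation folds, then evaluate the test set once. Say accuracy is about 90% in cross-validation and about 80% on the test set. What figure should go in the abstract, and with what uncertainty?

The natural figure to report is the test accuracy of about 80%. The cross-validation figure is optimistic because those data also chose the variables, hyperparameters and threshold, so a drop on untouched patients is unsurprising. With about 110 of 138 correct, the 95% Wilson interval is roughly 72 to 86%.

Could that 80% simply come from favouring survivors? Calling everyone alive would score 96 of 138, or about 70%, which is below even the lower end of your interval. With only 28 errors, the model must also identify at least 14 of the 42 deaths, and that minimum applies only if it gets every survivor right. SMOTE pushes training away from favouring the majority, while your test set keeps the cohort's real class proportions. The imbalance therefore sets the baseline for comparison, but it cannot account for the whole result. The confusion matrix will show how the errors divide.

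The test figure stands. I would write: "In a held-out test set of 138 patients, including 42 who died of disease, accuracy was 80% (95% CI 72–86%), compared with a majority-class baseline of 70%." Give sensitivity and specificity alongside it as usual, and put the 90% in the main text, labelled as the cross-validation score used for tuning.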